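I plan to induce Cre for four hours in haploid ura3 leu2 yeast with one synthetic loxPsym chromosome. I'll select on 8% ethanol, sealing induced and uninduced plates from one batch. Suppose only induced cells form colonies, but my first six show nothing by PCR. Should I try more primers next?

Ethanol evaporation is the usual worry, but it would have let your matched control grow too. I'd look instead at your reliance on survivors of a damaging step, because cells that sidestep damage tend to outgrow the rest. Heat-sensitive yeast can seem rescued by a deletion when they have really regained their unstable protein, possibly through a mutation selected during growth.

Your culture probably favours cells that escaped recombination, so more primers could mean hunting for absent changes. Even with a blank control, expect only about a quarter to two-fifths of colonies to be rearranged. Nobody knows why the others need induction to grow.

Sequence a few negatives, examining split reads and coverage. Then repeat with a reporter that Cre inverts from URA3 to LEU2 expression, plating without leucine at an ethanol level that just stops the parent. Genotype random colonies by PCR across loxPsym sites, again sequencing some negatives, to measure how many are rearranged.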